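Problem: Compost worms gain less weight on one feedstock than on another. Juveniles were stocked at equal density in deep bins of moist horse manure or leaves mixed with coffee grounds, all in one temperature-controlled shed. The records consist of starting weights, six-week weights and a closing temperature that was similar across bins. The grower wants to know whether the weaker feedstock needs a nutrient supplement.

Possible cause: The bins may have heated at different times as the material decomposed. An early hot spell can be long over by week six, so the closing measurement cannot distinguish heat stress from poor food. Gentle warming may also have favoured the better bins.

Check: Before buying supplements, start fresh bins of the same size and read each core daily from the day of loading. Note pH, edge temperature and where the worms congregate. Weigh samples as you go, calculating percent gain per day as 100 × ln(later weight / earlier weight) / days elapsed. Chart these together, look for setbacks during or after warm periods, and count live worms. Tally days above several temperatures, because worms at the edges may survive a hot core.

Action: If the bins track one another throughout, investigate the food. If they do not, run both feedstocks with and without cooling, keeping ration, moisture and stocking equal, and make sure the cooled bins match. A smaller weight deficit suggests heat contributed. Its share cannot be predicted from the existing records.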